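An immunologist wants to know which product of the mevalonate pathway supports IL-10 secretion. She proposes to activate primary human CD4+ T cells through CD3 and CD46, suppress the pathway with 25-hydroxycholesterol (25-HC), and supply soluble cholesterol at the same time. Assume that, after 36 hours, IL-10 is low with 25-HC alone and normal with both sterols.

**1. Would this show that cholesterol is the missing product?**

No. Supplying an end product demonstrates bypass only while the block holds. In these cells, soluble cholesterol given with 25-HC restores SREBP-2 target transcripts as well as IL-10. Cholesterol supply may contribute, but upstream intermediates have not been excluded.

**2. What else should she measure, and in which cultures?**

She should quantify LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR in each donor's vehicle, 25-HC, cholesterol and combined cultures, normalising to 18S and then to vehicle. The combined culture matters most, because repression by 25-HC alone does not establish repression during rescue.

**3. What should she expect, and what comes next?**

Persistently low transcripts would make bypass likely, but she should expect recovery. Whether that reflects interference with the action of 25-HC or reduced entry into cells is unsettled, and qPCR detects it either way. On seeing recovery, she should withhold the shortage claim, test 25-HC with carrier lacking cholesterol, and ask whether cholesterol restores IL-10 under 5 µM atorvastatin.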